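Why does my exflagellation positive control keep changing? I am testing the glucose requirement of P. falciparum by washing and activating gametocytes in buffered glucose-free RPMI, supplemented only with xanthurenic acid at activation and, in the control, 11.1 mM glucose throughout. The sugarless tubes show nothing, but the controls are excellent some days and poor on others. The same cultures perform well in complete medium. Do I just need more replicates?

**Best answer:** Put a little serum back first. Without it, exflagellation varies between runs however plentiful glucose is, apparently because some unidentified serum component helps.

Add 10 µL human serum per 10 mL to both arms, washes included. That 0.1% brings in only about 5 µM glucose, whereas half-maximal activity takes around 100 µM. Avoid returning to 10%, which would fuel your negative tubes too.

Your controls should now match complete medium while the negatives stay blank. This has not been widely tested, so confirm it with your serum on three separate cultures.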